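When two functions depend on the same stretch of a molecule, a change aimed at one can destroy both. The experimenter then explains the whole result by the only loss that was intended.

Microbiologists test whether a small RNA pairs with a messenger by mutating it, then making a matching change in the messenger. If the mutated bases serve two sites, both contacts break and only one is mended. When both are needed, a real interaction fails the test.

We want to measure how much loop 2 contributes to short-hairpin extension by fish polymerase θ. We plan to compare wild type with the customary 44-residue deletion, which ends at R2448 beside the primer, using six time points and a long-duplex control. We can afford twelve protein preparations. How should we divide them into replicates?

Six of each would measure the wrong quantity precisely. The deleted segment, like those RNA bases, serves twice: it supplies a flexible body and a hinge that holds the primer. Here the overlooked loss yields a false positive, an apparently essential loop. The remedy differs too, since the RNA needs both contacts repaired together, whereas we must separate our two losses.

Restoring R2448 alone returns hairpin extension to roughly normal, so that residue accounts for the deletion's severe defect. The long duplex cannot reveal this, because one missing primer contact might matter only on difficult substrates.

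Make two independent preparations each of wild type, the customary deletion, its R2448 add-back, an interior deletion, and intact enzyme with alanine at 2448. Hold two in reserve. Titrate across a thousandfold range, and estimate the body's contribution from the deletions that keep the arginine.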